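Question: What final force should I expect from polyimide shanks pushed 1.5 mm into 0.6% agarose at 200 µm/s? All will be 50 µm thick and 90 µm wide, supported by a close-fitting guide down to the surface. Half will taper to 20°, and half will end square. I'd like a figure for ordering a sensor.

Best answer: Buckling is the usual fear, but your guide supports the exposed length. Notice instead that your tools share a cross-section and differ at the leading edge. That edge governs whether a solid splits cleanly or bunches up in front, so equal size needn't mean equal load.

An estimate based on your tapered shanks could be far too low for the square ones, and the sensor would clip their traces.

Sharp, thin tips tend to make straight cracks and level off at a few tenths of a millinewton. Flat ends can make conical cracks, with slopes tens of times steeper, and finish near 2 mN. Treat those figures as provisional, because labs differ, and friction can bring even sharp probes to several millinewtons.

Borrow a sensor and try both designs to full depth. Film with DiI, 2 mg/mL in ethanol, and measure withdrawal force before assigning any rise to cones or friction. Then order for the largest force you see, with a generous margin.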